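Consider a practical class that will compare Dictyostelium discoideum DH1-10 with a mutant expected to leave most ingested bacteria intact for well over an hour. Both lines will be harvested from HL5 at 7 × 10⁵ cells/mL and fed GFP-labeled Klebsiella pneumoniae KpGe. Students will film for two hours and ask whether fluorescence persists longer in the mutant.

A control's speed matters when the aim is to detect faster killing, because a baseline of a few minutes leaves little to shorten. DH1-10 grown to 2–5 × 10⁶ cells/mL offers more room, with a KpGe fluorescence half-life of about a quarter of an hour. This class, however, is looking for a long delay, which will stand out whether the control takes three minutes or fifteen. The harvest densities are also equal. Use the sparse cultures as planned, time each bacterium from engulfment, censor those still glowing when tracking ends, and compare the Kaplan–Meier curves.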